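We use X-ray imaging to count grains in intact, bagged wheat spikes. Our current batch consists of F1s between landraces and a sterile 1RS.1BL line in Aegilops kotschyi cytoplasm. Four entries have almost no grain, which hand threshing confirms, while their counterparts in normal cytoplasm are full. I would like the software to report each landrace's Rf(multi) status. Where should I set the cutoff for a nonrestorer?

No F1 cutoff can identify one, because a functional Rf(multi) can leave the F1 almost empty yet restore normally after backcrossing, still in one copy. Your full controls do not exclude this. Have the software report "unresolved".

Pollinate those F1s with the 1RS.1BL maintainer, select 1B + 1RS.1BL offspring by markers, and scan their bagged spikes beside a known single-dose restorer. About 2 grains per spikelet indicates a working allele. Recovery is likely, though the evidence is sparse. Reserve "nonrestorer" for entries that remain sterile through additional backcrosses and with another tester.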